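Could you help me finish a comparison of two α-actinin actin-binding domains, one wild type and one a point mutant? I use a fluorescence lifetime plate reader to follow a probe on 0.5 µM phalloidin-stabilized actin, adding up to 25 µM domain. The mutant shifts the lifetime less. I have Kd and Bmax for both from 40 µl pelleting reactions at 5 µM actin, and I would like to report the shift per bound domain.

Your wells contain tenfold less concentrated actin than your spins. Pelleting constants may not carry across that gap, even with depletion correction, so the mutant could look less effective simply because less is bound than you calculate. Support for this concern is limited, so test it directly.

Cosediment both domains at 0.5 µM actin, since either could deviate independently. Use 400 µl to recover enough pellet, reproduce the wells' probe, phalloidin, buffer and temperature, and go up to 25 µM domain. Plot lifetime shift against measured domains per protomer, then compare the initial slopes.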